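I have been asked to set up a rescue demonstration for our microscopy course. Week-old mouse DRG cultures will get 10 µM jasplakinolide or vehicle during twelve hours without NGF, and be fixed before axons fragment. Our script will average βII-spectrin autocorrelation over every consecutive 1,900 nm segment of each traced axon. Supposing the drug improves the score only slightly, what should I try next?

My first thought would be broken axons, but we will fix before they fragment.

What bothers me more is that the score assumes there is always a signal to grade. If a treatment removes that signal in places, those places get filed under the wrong heading. Cells killed by a fluorescent reporter virus, for instance, can stay attached but go dark, so the most advanced infections are scored as no infection.

In my script, a segment without spectrin would enter the average as though its spectrin were disordered. I might decide that the drug barely preserves order and raise the dose. Dropping those segments silently would mislead the other way, by overstating rescue.

Such segments are expected here. At 10 µM, jasplakinolide keeps most regions periodic but depletes others, and nobody knows why. Withdrawal produces disorder with normal coverage.

So I would next separate the two measurements. I would choose axons by βIII-tubulin, calculate the fraction of their length bearing spectrin, and compute periodicity with and without empty segments. If gaps explain the weak score, occupied segments should look well ordered. I would add a drug-only control with NGF, and keep sampling at least 3 mm from the cell bodies, since the little evidence available suggests that healthy proximal axons score poorly too.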